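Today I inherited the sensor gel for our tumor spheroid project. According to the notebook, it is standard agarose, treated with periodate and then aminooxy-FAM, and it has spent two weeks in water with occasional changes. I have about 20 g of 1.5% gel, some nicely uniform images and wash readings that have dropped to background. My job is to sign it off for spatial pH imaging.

Normally I would accept blank washes as the endpoint, but they only tell me what is leaving the gel. After two weeks, something like half the signal could still be loose dye. I need to take the gel apart, and DMSO does that by disrupting its hydrogen bonds.

I have about 300 mg of polymer. I'll save a sliver, rinse the rest with water, acetone and DMSO, and dissolve it fully in 40 mL DMSO under foil. Next I'll add acetone until no more solid forms, filter, rinse and soak it overnight in 400 mL acetone. I don't know whether dissolving or soaking matters more, so both stay. Water and acetone rinses and two days of drying follow.

My sign-off will rest on photobleaching a recast gel. I'll track several 10 µm spots for 500 seconds, and one for 1–2 hours, calculating R(t) = [I(t) − I₀]/[Ipre − I₀] from the prebleach intensity Ipre and immediate postbleach intensity I₀. The sliver is my positive control. If the purified gel plateaus above zero, I'll repeat the cycle.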